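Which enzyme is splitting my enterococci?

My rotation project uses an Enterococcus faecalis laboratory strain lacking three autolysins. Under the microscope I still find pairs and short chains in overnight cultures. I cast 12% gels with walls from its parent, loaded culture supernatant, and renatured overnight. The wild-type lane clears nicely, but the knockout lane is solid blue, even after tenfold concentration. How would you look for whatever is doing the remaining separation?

A clear band forms when a refolded enzyme cuts the embedded wall enough for pieces to wash away. Strong autolysins manage that easily. A weaker one can probably cut the same heavily cross-linked mesh and leave it standing, so the lane stays blue even with extra protein.

The most useful change is to cast your gels with a poorly cross-linked version of your own strain. For E. faecalis, use ΔponA ΔpbpF ΔpbpZ, which lacks the class A penicillin-binding proteins. Match the background if you can. It isn't always essential, but an enzyme may barely touch another strain's walls.

1. Grow the substrate mutant to about OD600 0.3, even though you see separation overnight. Exponential walls tend to digest faster.
2. Wash and autoclave the whole cells. Treat half with trichloroacetic acid and wash well. Always keep the untreated half, because some hydrolases need the polymers that acid removes, while others work better without them.
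3. Cast the two separately at about 0.2% weight/volume. Make corresponding gels with parental cells handled identically.
4. Load extracts and about 20 µL of overnight supernatant from both the wild type and your autolysin knockout.
5. Incubate at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton for 72 hours. Try 36 hours if you later compare intensities.
6. Stain with 1% methylene blue in 0.01% potassium hydroxide.

For any new band, get mass spectrometry on that region of a plain gel. Don't assume the top hit is responsible. Knock out each candidate, check that complementation restores the band, and assay purified enzyme on your strain's native and stripped walls.

The evidence covers just one enzyme, and cross-linking isn't proven to be the cause, so those parental controls matter. You could also still miss a protein that refolds poorly or works with a partner.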